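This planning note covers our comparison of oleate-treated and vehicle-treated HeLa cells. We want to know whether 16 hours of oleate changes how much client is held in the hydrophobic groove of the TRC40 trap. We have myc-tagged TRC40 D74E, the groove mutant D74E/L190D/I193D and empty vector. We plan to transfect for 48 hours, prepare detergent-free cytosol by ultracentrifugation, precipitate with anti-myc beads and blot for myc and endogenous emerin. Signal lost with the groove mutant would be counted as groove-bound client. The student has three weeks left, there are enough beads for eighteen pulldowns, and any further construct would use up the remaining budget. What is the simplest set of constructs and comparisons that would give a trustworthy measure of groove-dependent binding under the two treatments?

Your three constructs could be enough, provided that subtracting the groove mutant means the same thing under both treatments.

Oleate could change emerin's nonspecific sticking to beads or to other surfaces of TRC40. A mutant run only in vehicle would miss that, but running it and empty vector under both treatments covers it. Oleate or the mutations could also change bait recovery, which your myc blot will reveal.

Could the mutant lose signal for the wrong reason? It retains D74E, so the hydrolysis defect is matched, and the added charges directly disrupt the hydrophobic binding surface. Any residual groove binding would make the subtraction conservative, so this doesn't justify buying another construct. The mutant may also leave less emerin in the cytosol, but that is expected when a membrane protein loses its chaperone. Dividing by cytosolic emerin could therefore erase the effect you want.

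Detergent cannot strip client from the groove because you use none. Lipid droplets, however, float during ultracentrifugation and could contaminate the oleate samples. Finally, emerin trapped before oleate is added may dilute a change, so a null result would describe the amount held at harvest and would not establish unchanged loading.

I would use D74E, the groove mutant and empty vector, each with oleate and matched vehicle, in three independent transfections. That is 3 × 2 × 3 = 18 pulldowns. Subtract the corresponding empty-vector emerin signal, divide by recovered myc, and take trap minus mutant for each treatment. Then compare those differences within each experiment.

I am fairly confident that the trap will recover much more emerin than the mutant, but cannot predict oleate's effect, and three replicates may miss a small one. As precautions, draw cytosol from beneath any floating lipid, and keep each experiment on one blot within the linear range.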